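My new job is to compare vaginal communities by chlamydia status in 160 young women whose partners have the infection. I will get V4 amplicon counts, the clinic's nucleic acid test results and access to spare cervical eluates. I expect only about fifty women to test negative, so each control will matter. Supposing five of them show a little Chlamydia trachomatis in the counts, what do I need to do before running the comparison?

First I need triplicate chlamydial qPCR on those five women's spare eluates, with their reads left in the table. I would be tempted to blame barcode cross-talk, since the clinic's test is more sensitive. But in high-risk women, reads like these can point to chlamydial DNA that Aptima Combo 2 missed. The supporting cases are few, yet checking is cheap, and misassigned barcodes cannot put DNA on another swab. Anyone I cannot confirm will stay a flagged control. Everyone I confirm will count as positive in the comparison.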